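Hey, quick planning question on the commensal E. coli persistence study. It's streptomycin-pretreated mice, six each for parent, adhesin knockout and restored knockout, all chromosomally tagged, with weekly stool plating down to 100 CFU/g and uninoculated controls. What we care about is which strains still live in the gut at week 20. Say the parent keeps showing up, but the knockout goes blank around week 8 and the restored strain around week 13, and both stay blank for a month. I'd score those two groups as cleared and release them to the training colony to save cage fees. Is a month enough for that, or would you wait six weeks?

Four blank weeks against six assumes that a strain still living in the gut will keep showing up in stool. I am not sure that holds here. Streptomycin opens a niche, and as the competing flora recovers, E. coli can be pushed to very low numbers without being eliminated. A small population in caecal or colonic mucus could shed less than 100 CFU/g for months, then expand when diet, inflammation or its competitors change. Successive blanks would then be repeated looks at the same hidden state, and two more would add little.

Chromosomal tags make marker loss a minor worry, and the continuing parent signal argues against a general plating failure. Uninoculated controls reveal stray contamination, but cannot tell me whether a negative mouse is empty.

The mice also keep inoculating their surroundings. They eat each other's faeces, so one low-level carrier can reseed its cagemates, and a whole cage can drift up or down together. That makes me cautious about the restored strain disappearing too. It should behave like the parent, so its loss suggests incomplete restoration, a secondary mutation or a cage effect. It certainly weakens any claim that losing the adhesin caused clearance. Moving these animals would both forfeit the endpoint and risk passing tagged bacteria into the training colony.

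I cannot say that the strains will return, but hidden carriage is plausible enough that I would not accept either a month or six weeks as proof of clearance. I would record them as below detection in stool and keep all groups in their existing separate housing until week 20, with weekly plating continuing. At that point I would culture ileal, caecal and colonic contents and washed tissue, using selective enrichment as well as direct plating and confirming the tag in anything that grows. That answers which strains still live in the gut, and it is worth the extra cage fees.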